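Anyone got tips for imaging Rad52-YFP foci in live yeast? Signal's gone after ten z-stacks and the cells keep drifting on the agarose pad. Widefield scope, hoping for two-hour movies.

Cut the light dose first, and stick the cells to glass with concanavalin A.

1. Start at 5 to 10% excitation, 100 to 200 ms exposures and 2×2 binning if your pixel size allows, with a proper YFP filter and your highest-NA objective. Foci only need to be countable.
2. Take seven to nine planes 0.5 µm apart every five minutes, which covers two hours in 25 stacks. Focus in brightfield and trigger the light from the camera so it's off between exposures.
3. Coat a glass-bottom dish with 1 to 2 mg/mL concanavalin A for ten minutes and rinse. Let cells settle for ten minutes, wash off loose ones and add synthetic complete medium. Avoid YPD, which fluoresces, and give ade2 strains extra adenine.
4. If you prefer pads, use 2% agarose in medium and seal with VALAP, since drying is the usual cause of sliding.
5. Let the stage and sample reach temperature, and use hardware autofocus if available. Whole-field drift can be registered afterwards in Fiji.

At the end, compare budding and foci with an unimaged field, because the light itself can induce Rad52 foci. If bleaching still wins, try ten-minute intervals, accepting that you'll miss brief foci, or retag with mNeonGreen.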